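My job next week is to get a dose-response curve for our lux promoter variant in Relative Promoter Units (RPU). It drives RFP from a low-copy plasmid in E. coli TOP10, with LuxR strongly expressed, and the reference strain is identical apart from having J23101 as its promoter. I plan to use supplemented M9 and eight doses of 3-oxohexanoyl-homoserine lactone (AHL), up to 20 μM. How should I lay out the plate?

My instinct is to run a reference row beside the test row and dose both alike. But this reference makes LuxR, and LuxR together with AHL represses J23101. At 20 μM I would lose about three quarters of my denominator, making the variant look four to five times stronger than it is. The loss is smaller between 10 nM and 1 μM, so the shape of the curve would be wrong as well as its height. The repression affects only certain promoters, which is why taking a ratio won't cancel it.

I can keep the strain, with its matching backbone, reporter and LuxR cassette, as long as it never meets AHL. Its wells just need the same amount of solvent as the others.

For each well, I'll subtract background from fluorescence F and optical density OD, then average S = (dF/dt)/OD over exponential growth. Each point on the curve is RPU = S(test at that dose)/S(solvent-only reference).

So the plate gets eight test doses and one replicated reference condition, which my legend will describe as "J23101, with LuxR, without AHL."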